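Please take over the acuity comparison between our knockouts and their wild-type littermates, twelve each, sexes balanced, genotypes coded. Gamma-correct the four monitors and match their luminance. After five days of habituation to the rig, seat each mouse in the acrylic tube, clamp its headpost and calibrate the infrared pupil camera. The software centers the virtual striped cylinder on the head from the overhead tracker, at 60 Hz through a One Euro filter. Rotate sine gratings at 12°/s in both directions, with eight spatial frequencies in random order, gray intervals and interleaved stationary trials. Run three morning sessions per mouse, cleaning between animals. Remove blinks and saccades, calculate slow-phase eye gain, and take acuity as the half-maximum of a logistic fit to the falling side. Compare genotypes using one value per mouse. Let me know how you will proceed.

The first question is whether the display can deliver the finest gratings faithfully. At 12°/s and 60 updates per second, the pattern advances 0.2° per frame. Mouse reflex acuity is roughly 0.5 cycles per degree, where that step is a tenth of a cycle, well short of the half cycle at which direction becomes ambiguous. Assuming ordinary monitors about 20 cm away, each cycle spans roughly 25 pixels. The mouse should therefore reach its limit well before the display does.

Tracker lag deserves a look because a One Euro filter can delay position estimates by tens of milliseconds or more. In a freely moving animal, that would displace the cylinder and alter the spatial frequency seen. Here the headpost is clamped, so there is essentially no movement to lag behind. The filter also smooths most strongly at rest, and even a millimeter of centering error would change spatial frequency by only about half a percent.

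The eye could run out of travel, since a gain of 0.5 carries it about 6° each second. However, resetting saccades return it, and these are removed before gain is calculated. Gain at 12°/s will probably be lower than at slower speeds, but even 0.2 gives 2.4°/s, which should be distinguishable from drift in the stationary trials. Gray intervals and random order keep adaptation from consistently penalizing any frequency.

A knockout might also have weaker eye movements with normal vision. Taking each animal's own half-maximum largely cancels a uniform reduction in gain. Temporal frequency does rise with spatial frequency, reaching roughly 6 Hz near the limit, so the result describes optokinetic acuity at this speed, measured identically in both genotypes.

None of these risks seems likely to distort the comparison, and confidence in the design is fairly high. The work will proceed as planned, with three morning sessions, a logistic fit to the falling side, and one acuity value per mouse.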